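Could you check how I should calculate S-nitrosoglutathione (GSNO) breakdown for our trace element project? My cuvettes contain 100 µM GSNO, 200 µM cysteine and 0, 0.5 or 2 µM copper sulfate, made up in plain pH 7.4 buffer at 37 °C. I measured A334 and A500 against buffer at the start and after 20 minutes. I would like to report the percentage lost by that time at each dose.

Your two readings will do. A late reading becomes misleading when a thiol meets selenite at around 10 µM or above, because secondary products can lift A334 again after the GSNO has gone. Your mixtures contain no selenite, so those products cannot form, and so little copper contributes negligible absorbance.

Calculate A = A334 − A500 at both times, then use 100 × (A_start − A_20)/A_start. Present each dose alongside the copper-free control, and label the values as percent GSNO lost at 20 minutes.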